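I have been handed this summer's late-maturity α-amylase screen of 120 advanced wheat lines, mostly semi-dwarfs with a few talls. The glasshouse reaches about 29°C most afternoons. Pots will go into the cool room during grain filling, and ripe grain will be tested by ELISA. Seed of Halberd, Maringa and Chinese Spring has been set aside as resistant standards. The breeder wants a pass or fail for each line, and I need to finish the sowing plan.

My biggest decision is which plants define a negative. All three standards are tall and owe their resistance to LMA-1 alleles on 7B. After a summer shock they can make the enzyme, which would lift my cutoff and let susceptible lines through. Separate cutoffs by height would just concentrate that error in my talls. Nor can I count on the heat to keep readings down. Warmth alone suppresses expression in gibberellin-insensitive semi-dwarfs, but warmth followed by cooling can amplify it and reorder lines.

1. I will add Hartog and Janz, which normally stay low after shock. Any substitute needs phenotype records or a pilot, since markers and transcript levels cannot identify such lines.

2. I will also sow susceptible tall and semi-dwarf controls, and replicate every control both shocked and unshocked. The shocked set gets exactly the entries' treatment, starting about 28 days after anthesis. Our maxima are within the usable 25–30°C, and I will log the actual drop.

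3. I will keep the three tall standards out of the calculation. Unshocked, they give me the assay baseline, and shocked, they show how hard the induction was. Other labs have had mixed results, so this also checks whether the problem occurs here.

4. Before scoring anything, I need Hartog and Janz close to their unshocked values and the shocked susceptibles clearly higher. Otherwise I repeat the run.

5. My cutoff will be the mean plus three standard deviations of log optical density from this run's verified, shocked negatives. That is only a convention, so I must validate it on lines we know. Semi-dwarf negatives may be strict, so talls that narrowly fail get another test.

6. Before recommending that we drop a line that fails only in summer, I will regrow it unshocked at 22–23°C by day and 15°C by night, which appears to reflect field behavior better.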